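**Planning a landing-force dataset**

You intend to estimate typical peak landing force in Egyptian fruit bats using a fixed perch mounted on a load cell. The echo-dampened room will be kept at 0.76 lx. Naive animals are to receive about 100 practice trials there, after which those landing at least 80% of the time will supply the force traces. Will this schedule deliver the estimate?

A force average rushed out of this schedule would pass off unreliable landers as trained animals. Naive bats don't attain 80% success at 0.76 lx within that allowance.

**Remedy:** Teach the landing at 28 lx until success is at least 80% on two consecutive days. Continue for roughly 90 lit trials, as switching sooner has uncertain prospects. Then retrain at 0.76 lx with the instrumented perch in the same position. Reliable landing returns quickly. Use only force traces collected after each bat has passed again in dim light.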